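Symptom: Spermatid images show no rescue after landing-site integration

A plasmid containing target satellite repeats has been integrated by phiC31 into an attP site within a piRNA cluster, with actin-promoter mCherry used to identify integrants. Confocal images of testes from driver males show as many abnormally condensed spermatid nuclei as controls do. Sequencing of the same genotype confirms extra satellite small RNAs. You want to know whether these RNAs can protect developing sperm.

Possible cause: The selection cassette may be hiding a rescue. Strong promoters in heterochromatic clusters might yield small RNAs that are detectable yet ineffective, whatever the integration method or readout. Imaging more cysts would leave this unresolved. Support comes from one insertion, and the mechanism is unproven.

Remedy: Image a cassette-free derivative before drawing conclusions. Check the map for markers belonging to the landing site as well as the plasmid. Remove loxP-flanked markers with Cre and then cross the recombinase out. Other markers require editing or a new build. Confirm their absence, and the repeats' presence, by PCR.

Compare parental, marked, and cleaned lines in a shared background, adding a markerless empty integration. Resequence to check both satellite and host cluster RNAs.

Confirmation: Increase output from the endogenous satellite too. If you use Kipferl loss, first require replicated evidence that the small RNAs rise in testes of the imaged genotype, and remember that other repeats also change.

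Interpretation: Rescue confined to the cleaned line, with independent agreement, suggests marker interference. Continued failure despite overexpression applies only to that dose and driver haplotype.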